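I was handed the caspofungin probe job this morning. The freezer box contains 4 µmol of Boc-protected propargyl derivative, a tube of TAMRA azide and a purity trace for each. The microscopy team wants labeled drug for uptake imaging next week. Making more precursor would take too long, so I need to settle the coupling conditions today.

I will put 2,2′-bipyridine in with the copper from the beginning. My instinct was to trust the Boc groups, but they only cover amines. This metal-binding scaffold still has enough neighboring hydroxyls and amides that it might soak up a catalytic dose and leave me with nothing.

For the whole batch, I need 0.5 mL of DMF, 8 µmol of azide and an argon atmosphere. I'll guess at 0.8 µmol of CuI, premixed with 0.8 µmol of bipyridine, and 1.6 µmol of sodium ascorbate. After two hours on the bench, I want LC-MS to show less alkyne and a TAMRA-absorbing peak at the two masses added together. Slow conversion means warming to 60°C.

Only then will I do C18 purification, two hours in 1:3 concentrated HCl/isopropanol at room temperature, and C18 again.

How sure am I? The precedent is slim and other labs' findings vary, so I'll pilot an aliquot first. If it stalls, I'll verify the reagents on a simple alkyne, with and without peptide, before trying more complex or THPTA.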